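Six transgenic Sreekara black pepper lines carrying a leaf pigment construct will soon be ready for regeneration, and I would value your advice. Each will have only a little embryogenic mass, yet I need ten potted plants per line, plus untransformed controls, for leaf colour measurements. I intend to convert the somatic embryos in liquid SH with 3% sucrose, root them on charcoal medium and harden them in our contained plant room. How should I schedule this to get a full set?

The 3% sucrose in your conversion flasks is what catches my eye. Sreekara plantlets raised in it have weak taproots, and you should expect about half to die during hardening, even with your charcoal stage. In 3% glucose, more embryos convert, the plantlets are greener and less glassy, and the taproots are thick and branching. Nearly all survive direct potting, and transgenic plantlets also survive well by this route. The better roots may be the reason, but the switch works whatever the explanation.

1. Increase each line and the control on hormone-free SH with 1% sucrose, at 25°C in the dark. Do not bring in glucose yet, because your small stocks would barely multiply in it at 3%.

2. Prepare hormone-free liquid SH with 30 g of glucose per litre and no sucrose. Set the pH to 5.8 and autoclave for 15 minutes at 121°C.

3. On day 0, place about 50 mg of embryogenic mass, at the torpedo stage or beyond, in 50 mL of medium per 250 mL flask. Shake under 16-hour days.

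4. On day 15, replace the liquid with fresh glucose medium.

5. On day 30, move the plantlets directly into 4 × 4 cm pots of 1:1 sand and potting soil. Put any poorly rooted ones first on solid Woody Plant Medium with 2% sucrose and 0.1% activated charcoal. This is workable for stragglers, though its benefit for survival is unknown.

6. Cover the pots with moistened clear bags for 15 days. Keep the room at 25 ± 2°C and 70% humidity, with 16-hour days at 400 μmol/m²/s.

Take the routine charcoal stage off your calendar, convert all six lines and the controls in 3% glucose, and plan to uncover the plants on day 45.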